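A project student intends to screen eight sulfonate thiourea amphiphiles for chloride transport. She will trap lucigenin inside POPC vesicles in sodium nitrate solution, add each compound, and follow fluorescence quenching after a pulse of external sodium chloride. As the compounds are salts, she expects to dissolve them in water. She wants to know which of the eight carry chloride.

The usual approach is to dose from water and call every flat trace inactive, but that could reject compounds that would work from another solvent.

Question 1. What reason is there to doubt a flat trace?

Leucine- and phenylalanine-based urea-carboxylates, which are self-associating amphiphiles, produce modest chloride efflux from POPC vesicles when added in DMSO. From plain water, they reportedly produce no significant transport in the same electrode assay. Her compounds and readout are different, so this gives her grounds to check, without telling her the answer.

Question 2. How should she dose the screen?

She should make 5 mM DMSO stocks and begin at 10 mol% relative to lipid. For 2 mL of 0.5 mM lipid, that is 20 µL. To go higher, she keeps the stock concentration fixed and adds a larger volume. Each volume needs a DMSO-only blank with the same chloride pulse, because solvent may itself alter leakage or fluorescence. She can express quenching as F0/F, the starting fluorescence divided by that at a fixed time, and subtract the blank's value. DMSO will not make every compound active, and one that still matches its blank is inactive under those conditions.

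Question 3. How can she find out whether an aqueous stock would serve?

Different laboratories get different answers on this, so she needs her own comparison. She picks one compound and a dose that quenches clearly from DMSO. She prepares it at 5 mM in DMSO, plain water and 95:5 water/ethanol, examines each for undissolved material, and runs each three times on one vesicle preparation, subtracting the appropriate solvent blank. An aqueous stock that performs as well or better is usable, although its negatives still need repeating from DMSO. If both fall short, she screens all eight from DMSO and states the solvent and stock concentration in her report.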